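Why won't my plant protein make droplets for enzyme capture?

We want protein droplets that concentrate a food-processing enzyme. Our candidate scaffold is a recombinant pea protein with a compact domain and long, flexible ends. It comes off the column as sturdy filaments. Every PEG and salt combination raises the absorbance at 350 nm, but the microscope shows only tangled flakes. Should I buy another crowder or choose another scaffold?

Before doing either, test the free subunits. Their flexible ends may be locked into the filaments, in which case another crowder will probably just give more tangles.

Run a urea series, monitoring size by light scattering and folding by circular dichroism. Pick the least urea that breaks up the filaments and spares the compact domain, because excess weakens condensation. If no such window exists, or assembly itself drives condensation, this won't work.

Put the protein in urea first, and maintain your chosen level after mixing. Supposing you need 2.5 M, combine equal volumes of 60 µM protein in 3 M urea and a solution of 2 M urea, 200 mM NaCl and 20% PEG 8000, both buffered. Image after fifteen minutes beside protein in buffer, in urea alone, and in PEG with salt. Check whether any spheres fuse.

Then try a mutant that cannot polymerize, leaving out urea. If it condenses, that implicates disassembly rather than unfolding. It would also be the better scaffold, since urea may inactivate your enzyme.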